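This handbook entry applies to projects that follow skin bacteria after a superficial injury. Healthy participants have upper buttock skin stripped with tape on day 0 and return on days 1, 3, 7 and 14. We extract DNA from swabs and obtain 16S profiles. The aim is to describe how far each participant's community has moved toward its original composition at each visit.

Bacteria are concentrated in the outer stratum corneum, and their DNA falls below detection after about 15 strips on the upper buttock. A fresh wound therefore makes a poor reference, because contaminants can dominate it and exaggerate later distances.

1. Compare 0, 5, 10 and 15 strips with blanks by 16S qPCR. Experience differs between labs, so adjust the counts below if your detection limit differs.
2. Strip three separate 2 cm² patches on one buttock 0, 5 and 10 times. The last is the deep baseline, because it should still hold enough DNA to sequence.
3. Swab each immediately and only once, since repeated swabbing could mix layers.
4. Make four 15-strip wounds on the opposite buttock without swabbing first. Sample a new one at each visit, so that each recovers undisturbed.
5. Confirm that every baseline exceeds air-exposed swabs, because even valid samples yield little DNA.
6. Report weighted UniFrac distances to the participant's own surface and deep baselines. Individuals differ greatly, and the surface comparison alone can understate recovery.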